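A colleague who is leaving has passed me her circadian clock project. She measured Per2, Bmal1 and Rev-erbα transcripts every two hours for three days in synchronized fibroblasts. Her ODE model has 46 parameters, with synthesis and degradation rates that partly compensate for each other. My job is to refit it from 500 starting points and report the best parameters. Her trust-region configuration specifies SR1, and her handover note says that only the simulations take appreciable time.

The SR1 entry is what matters here, because it means the curvature is estimated and can turn negative in unhelpful directions. With simulation so expensive, I could solve the full subproblem exactly at no noticeable cost. Yet that usually lowers the number of successful starts per gradient evaluation, probably because the step pursues the estimate's faults more closely.

I'll work in two dimensions instead. After scaling for bounds, one direction is the gradient ĝ and the other is the Newton direction −H⁺ĝ. For a clearly indefinite H, I'll swap the latter for the eigenvector of the lowest eigenvalue. I'll orthonormalize the pair, minimize the quadratic model on that plane inside the trust radius, and undo the scaling.

This advantage hasn't appeared consistently across labs, so I'll feed one small batch of starts to both solvers. Runs within two negative log-likelihood units of the jointly best fit count as hits. I want hits and hits per gradient evaluation, since fast termination can disguise losses, plus a log of negative eigenvalues. The plane gets the remaining starts unless the exact solver plainly beats it.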